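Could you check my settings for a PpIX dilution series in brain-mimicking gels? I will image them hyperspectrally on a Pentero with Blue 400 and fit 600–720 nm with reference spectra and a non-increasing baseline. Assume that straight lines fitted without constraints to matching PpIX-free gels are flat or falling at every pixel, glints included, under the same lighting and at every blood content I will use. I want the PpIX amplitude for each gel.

A quick verdict that your baseline biases the faint gels would be mistaken. That concern arises when the background climbs towards 720 nm, as it can under a surgical microscope's filtered lamp, and the model is forbidden to follow. Your unconstrained blank fits are level or descending everywhere, across your blood contents and even on glints, so the constraint excludes nothing that your gels produce. Keep the non-increasing baseline, fit it together with the PpIX and photoproduct references, and report each gel's amplitude with its uncertainty as planned.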